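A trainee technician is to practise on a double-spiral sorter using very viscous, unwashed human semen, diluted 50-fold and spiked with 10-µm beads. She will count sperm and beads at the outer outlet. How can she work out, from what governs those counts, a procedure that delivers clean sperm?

Each outer count equals the number loaded times the fraction steered outward. For sperm, that fraction is high as usual. In highly viscous semen, it starts high for beads too, despite dilution, so one pass removes few.

When the outer output is reloaded and the inner discarded, the fractions multiply: the share remaining is f1 × f2 × f3 × f4. The bead factors drop after one or two passes, while the sperm factors stay high. The product therefore leaves most sperm and hardly any beads. Teach her to recirculate through four passes.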